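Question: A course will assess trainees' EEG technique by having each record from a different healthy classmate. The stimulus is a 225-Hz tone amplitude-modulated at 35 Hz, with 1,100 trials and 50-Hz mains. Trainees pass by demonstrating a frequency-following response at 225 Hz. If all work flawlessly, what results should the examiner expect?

Model answer: Success is being defined by one score that suits the commonest kind of positive. Valid cases of another kind will then fail however well they are measured. Pocket-finding software does this when a threshold borrowed from soluble proteins rejects real drug sites in membrane receptors.

Here the score is carrier power, and the exceptions are healthy listeners whose response is detectable only at a sideband. Most trainees should pass, but an occasional one may be blamed for a classmate's normal physiology.

The examiner should credit a response at the carrier or either sideband, here 190, 225 or 260 Hz, since none coincides with a mains harmonic. Test each at 0.05/3 in every recording, and check all three before recording a non-detection.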